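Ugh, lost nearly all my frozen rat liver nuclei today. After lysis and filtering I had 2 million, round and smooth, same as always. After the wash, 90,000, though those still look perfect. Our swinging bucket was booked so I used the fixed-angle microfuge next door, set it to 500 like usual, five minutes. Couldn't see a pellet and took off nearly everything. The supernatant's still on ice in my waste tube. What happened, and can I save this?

My bet is that the microfuge was set to 500 rpm rather than 500 g. That is only about 20 to 25 g, so most of your nuclei would still be in the supernatant, and you have a good chance of getting them back. Check the units on the display, and keep both tubes on ice.

The other possibility is that the speed was right, but the fixed-angle rotor spread the nuclei in a thin film up the wall, which you either aspirated or missed when resuspending. To find them, gently mix the waste and look at 10 µL with DAPI. If it's full of nuclei, they're recoverable whichever happened. If it's nearly empty, rinse the outer wall of the original tube with 200 µL of wash buffer and count that.

Provided the waste tube held no bleach or other samples, transfer the contents to a BSA-coated tube and spin at 500 g for five to ten minutes at 4°C, preferably in the swinging bucket. If it also contains your lysis supernatant, first dilute it several-fold with cold wash buffer to slow the detergent. If you have to use the microfuge, select rcf, point the hinge outward and aspirate from the opposite side. Leave about 50 µL behind, resuspend gently in buffer with 1% BSA and 0.2 to 1 U/µL RNase inhibitor, and keep the new supernatant until you've counted.

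If they're still smooth and unclumped after an hour or two in cold wash buffer with inhibitor, I'd use them. After much longer, or without inhibitor, I'd favor a fresh prep for sequencing, because good morphology doesn't guarantee intact RNA.

Your 90,000 are enough for a 10x lane, but a slow spin favors large polyploid hepatocyte nuclei, so they may underrepresent the other cell types. Combine them with the recovered nuclei if those look good, and use them alone only if the tissue is irreplaceable or you mainly want hepatocytes.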